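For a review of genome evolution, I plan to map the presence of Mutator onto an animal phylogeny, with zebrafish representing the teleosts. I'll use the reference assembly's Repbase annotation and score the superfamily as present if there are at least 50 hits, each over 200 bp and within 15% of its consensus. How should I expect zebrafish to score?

Chance similarity is the obvious hazard in a presence call, but your length and divergence limits exclude it. What those limits never examine is whether the consensus deserves its name. When a label is handed down from a reference, fifty observations bearing it amount to one assertion made fifty times.

Here the assertion is Repbase's, and its zebrafish Mutator entries cannot be backed by a recognisable Mutator transposase. Depending on the release, raw hits run into the thousands, so your rule may well return "present". You would then infer retention or gain along the fish branch without evidence for either.

Score presence from the catalytic domain instead. For every family behind the hits, translate the consensus in six frames and compare it with independently established Mutator transposases, with hAT and P as alternatives. Accept it if the three DDE residues and surrounding blocks align with the curated Mutator domain. Give any finds from a tBLASTn search of the assembly the same treatment. Expect the library families to leave you with "none confirmed". Unless the search adds a valid family, use those words in the figure, footnote the raw count, and code the tip as unknown, since decayed elements may have lost the domain.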